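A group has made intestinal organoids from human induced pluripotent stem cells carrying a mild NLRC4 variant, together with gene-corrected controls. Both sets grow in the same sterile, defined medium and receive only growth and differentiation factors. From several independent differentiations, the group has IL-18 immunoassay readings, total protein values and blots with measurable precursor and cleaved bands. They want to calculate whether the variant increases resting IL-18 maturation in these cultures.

Start with what produces the signal. Write mature IL-18 in controls as B + M, where B is basal output and M is output induced by microbes. Write the variant's level as B + M + V + I, where V is the variant's own contribution and I is any change in that contribution caused by microbes. Subtraction gives V + I.

In a colonized mouse intestine, M is large and variable. Its scatter can bury V, and overlap between microbial and mutant effects can make I negative. That is why a mild allele may need to be compared in germ-free mice alongside colonized ones.

These organoids come from stem cells and have encountered only sterile, defined medium. Both M and I are therefore zero, and ordinary subtraction estimates V directly.

Normalize IL-18 to total protein, subtract control from variant within each differentiation, and report the mean difference with its confidence interval. Claim increased maturation only if the 18 kDa band is also stronger, because the immunoassay may count the 24 kDa precursor. The conclusion applies to these cultures.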